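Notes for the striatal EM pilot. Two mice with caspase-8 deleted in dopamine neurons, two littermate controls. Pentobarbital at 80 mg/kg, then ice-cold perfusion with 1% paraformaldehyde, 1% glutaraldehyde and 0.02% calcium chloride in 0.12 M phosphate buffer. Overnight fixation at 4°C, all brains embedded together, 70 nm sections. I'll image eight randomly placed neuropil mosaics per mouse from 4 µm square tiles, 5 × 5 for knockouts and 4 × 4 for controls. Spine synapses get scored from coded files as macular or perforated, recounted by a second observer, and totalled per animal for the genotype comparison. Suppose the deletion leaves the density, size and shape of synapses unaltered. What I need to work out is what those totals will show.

The mosaics differ in size, with 25 tiles for knockouts and 16 for controls. At 16 µm² per tile and ignoring overlap, eight mosaics cover 3,200 µm² per knockout and 2,048 µm² per control. With synapse density, size and shape unchanged, counts scale with area, so knockout totals will be about 25/16, or 1.56 times, the control totals, give or take sampling and animal variation.

That apparent 56% excess will affect macular and perforated synapses alike, although the perforated fraction should be similar between genotypes. Coding and recounting won't remove it, because both observers will correctly count more synapses in more tissue. Mosaic size also reveals genotype to the scorer.

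I'll use the same grid for every mouse, or crop all mosaics to an identical counting frame before coding, with consistent edge rules. I'll then report synapses per 100 µm² of neuropil for each animal. Those densities should be about equal, whereas the raw totals as planned would falsely suggest that the deletion adds synapses.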